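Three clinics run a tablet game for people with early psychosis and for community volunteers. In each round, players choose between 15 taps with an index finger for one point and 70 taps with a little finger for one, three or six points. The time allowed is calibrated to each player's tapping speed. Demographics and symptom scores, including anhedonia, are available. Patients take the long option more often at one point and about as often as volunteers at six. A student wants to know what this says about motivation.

**Question 1. What should the student look for before interpreting the averages?**

She should look for players who take the long option in every round. If their share is p and the others take it at rate f, the average is p + (1 − p)f. Such players can be about three times as prevalent among patients, say a quarter against a twelfth. With f = 0.2 in both groups, that alone produces an excess of nearly 15 percentage points. It can also cover up reduced effort among the remaining patients at six points. A mixed model offers no guarantee, since bell-shaped random effects may fit a separate cluster badly.

**Question 2. How should she analyze the game?**

She should write down the procedure and name the primary analysis before fitting anything, noting that she has seen the averages.

First, she plots each player's hard-choice proportion against points, marking always-hard and always-easy players separately. Second, she tabulates them by group and runs Fisher's exact test. Third, and most importantly, she fits one mixed logistic model twice, including and then excluding them. It contains group, reward, their interaction, age, sex, clinic, and player intercepts and slopes. Fourth, she reports both sets of group contrasts, with confidence intervals, at each reward and for six points minus one. Fifth, she compares marked and unmarked players on symptoms and calibrated speed, adjusting for diagnosis. Sixth, she examines symptom associations, such as anhedonia with six-point choices, in both samples.

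**Question 3. What may she conclude if the fits disagree?**

She should report the frequency of inflexible play and the difference among flexible players as separate findings. Removing always-hard players selects on the outcome and automatically lowers the group that loses more. Their behavior need not reflect high motivation, since easy tapping or a simple rule could explain it. Some labs find them rare and evenly spread, so her own counts must show whether they matter here.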